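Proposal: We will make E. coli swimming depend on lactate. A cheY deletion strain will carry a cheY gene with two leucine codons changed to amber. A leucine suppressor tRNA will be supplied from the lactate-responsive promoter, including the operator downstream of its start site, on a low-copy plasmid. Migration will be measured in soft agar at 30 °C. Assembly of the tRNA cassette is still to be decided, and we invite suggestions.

Review: The assembly needs settling now, because the sequence that regulates this gene overlaps the sequence that is transcribed. A protein-coding message can often carry extra bases at its front, since they never reach the protein. When the RNA does the job itself, those bases are attached to the working molecule, and the host may fail to dispose of them.

With the most obvious assembly, your suppressor would be made with the operator as its leader. One might expect RNase P to deal with this, yet the extension eliminates this suppressor's activity. The explanation is still open. You would get essentially no full-length CheY, see no lactate-dependent spreading, and perhaps decide that two stops were too many.

Please retain the operator, which repression requires, and specify a hammerhead ribozyme after it. The hammerhead tolerates upstream sequence, and brings suppression back when it cuts immediately ahead of the tRNA's first nucleotide. Make its 5′ arm complementary to the first several bases of the tRNA, allow no spacer, and end with a processable trailer and terminator. I would not rest the project on a native tRNA leader, which has yet to be tested. Before pouring soft agar, check the cassette on an amber fluorescent reporter, with and without both ribozyme and lactate.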